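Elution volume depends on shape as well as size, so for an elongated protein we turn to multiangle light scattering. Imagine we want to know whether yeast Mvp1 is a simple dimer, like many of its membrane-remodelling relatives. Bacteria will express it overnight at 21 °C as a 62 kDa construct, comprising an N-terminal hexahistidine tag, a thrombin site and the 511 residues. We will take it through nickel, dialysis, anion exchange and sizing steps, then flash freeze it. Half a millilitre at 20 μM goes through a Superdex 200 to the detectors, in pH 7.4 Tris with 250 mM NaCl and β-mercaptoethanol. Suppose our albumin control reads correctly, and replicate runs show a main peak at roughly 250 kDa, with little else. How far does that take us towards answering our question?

Light scattering gives mass independently of shape, so 250 kDa against 62 kDa means four subunits, where a dimer would give 124 kDa. With albumin reading correctly, a twofold calibration error is implausible.

Could the preparation have created that assembly? Bacterial misfolding, or histidine tags bridged by leached nickel, can join proteins together. However, dialysis, anion exchange and sizing should remove most free nickel and aggregates, while the salt and reductant discourage nonspecific sticking and disulfides. The tag or freezing would have to convert nearly everything into one discrete species, whereas such artefacts usually give mixtures. Thrombin cleavage would test the tag, but I would expect no change.

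Could dimers have been left behind? You might discard some when pooling fractions, but that matters only if you passed over a substantial Mvp1 peak. The final column dilutes your sample to roughly a few micromolar, which favours dissociation, so a weakly associated tetramer should trail towards lower masses.

Provided the mass is level across the peak, you have your answer: purified Mvp1 is a tetramer under these conditions. A dimer of BAR dimers is the natural model, although its arrangement, and its state on membranes or in yeast, need other experiments.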